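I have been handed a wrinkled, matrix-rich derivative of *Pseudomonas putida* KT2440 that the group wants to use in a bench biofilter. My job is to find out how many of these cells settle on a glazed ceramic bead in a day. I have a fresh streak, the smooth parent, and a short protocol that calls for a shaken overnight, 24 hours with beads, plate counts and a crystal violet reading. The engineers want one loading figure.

Above all, I must score colony types in both the inoculum and the bead harvest. A wrinkled colony on my streak does not guarantee a wrinkled population two days later. Variants that stop paying for excess matrix can spread during shaking, and they can end up on beads too.

With *P. fluorescens wspF* mutants, I would allow for roughly a third being smooth. That is a tentative figure even there, and I cannot assume it for *P. putida*. My own plates will have to tell me.

I will start three cultures from different wrinkled colonies and add no extra liquid passages. Before sampling I will disperse the aggregates, or my pipette may favor free-swimming smooth cells. I can try 10 seconds of sonication at 30% amplitude, then adjust after checking clumps and viability.

I will plate each inoculum, dilute it 1:100 into a tube with two beads, and shake for 24 hours at 28°C. One bead gets vortexed in a known volume for dilution plating, with the parent plated that day for comparison. The other gets 15 minutes in 0.1% crystal violet, three washes, elution in 95% ethanol and a reading at 590 nm. That signal belongs to the whole mixture and need not follow the counts.

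For each type, I will calculate colony-forming units per bead as colonies × dilution factor × recovery volume / plated volume. Comparing smooth / (smooth + wrinkled) at the start and finish will show when any shift occurred.

If smooth colonies appear, I will recheck dispersal, since a whole wrinkled clump counts only once, and restreak them to test inheritance. If their origin matters, sequencing can help, because suppressors keep the founding mutation while revertants and parental contaminants lack it.

The engineers will get total load, wrinkled load and smooth fraction for every replicate, with a note that a pure population might load differently.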